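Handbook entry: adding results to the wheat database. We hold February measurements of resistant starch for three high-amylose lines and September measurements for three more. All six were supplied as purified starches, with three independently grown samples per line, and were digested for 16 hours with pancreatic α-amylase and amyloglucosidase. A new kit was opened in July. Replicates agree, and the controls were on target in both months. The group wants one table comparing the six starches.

1. Check what went into the tubes. With wheat wholemeal, a change of pancreatic α-amylase lot can double the reading while kit controls barely move. The shift varies among flours, so their ratios can change too. These samples are purified starches, which appear unaffected, probably because the rest of the grain has been removed. The July kit change therefore calls for no reassay or correction.

2. Confirm the blanks and controls for each run. They check for ordinary faults in digestion and glucose measurement, and both months' controls are acceptable here.

3. Express each result on a dry-weight basis, because moisture dilutes the sample. Divide the as-received percentage by (1 − moisture fraction).

4. Average the tubes for each independently grown sample. Repeated tubes describe only assay precision, so each line contributes three values.

5. Put all six lines in one table with means and confidence intervals, and compare them by the usual analysis of variance.

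6. Record dates and reagent lots for traceability. Label the values as purified starch, since the corresponding flours may read differently.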